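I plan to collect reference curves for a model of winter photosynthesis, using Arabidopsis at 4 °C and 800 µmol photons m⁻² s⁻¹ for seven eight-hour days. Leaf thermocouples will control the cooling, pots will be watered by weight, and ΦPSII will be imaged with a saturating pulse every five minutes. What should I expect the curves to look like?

Most people would ask whether the lamps warm the leaves, but your thermocouple control covers that. I'd look instead at your intention to call something normal after observing it only under a procedure that acts on it. Whatever makes a recording possible can also shift the biology, and the data may look excellent regardless. In mice with degenerating retinas, urethane anaesthesia gives a beautifully sharp retinal rhythm while slowing it, for unknown reasons, so a filter designed from those recordings is mistuned.

Your procedure saturates photosynthesis 96 times a day, and your model would inherit any effect just as that filter does. Expect a real drop in ΦPSII on cooling, quite possibly with a further decline caused by the measurements. The fitted model would then underestimate winter performance. I can't tell you by how much, because the evidence is sparse and unquantified.

The practical finding is that chilled Arabidopsis can be substantially inhibited by pulses given more often than hourly, even though they barely increase the daily light. Begin with one reading every 60 minutes. If you add dark relaxations, hold them to about two minutes, as longer ones can be stressful too. Compare daily Fv/Fm with plants measured only before dawn, and widen the spacing if yours lag. Get any fast kinetics the model needs from separate plants.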